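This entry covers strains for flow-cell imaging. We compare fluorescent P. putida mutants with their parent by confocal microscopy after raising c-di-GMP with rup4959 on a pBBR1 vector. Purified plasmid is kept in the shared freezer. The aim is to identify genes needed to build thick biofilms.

1. Introduce the construct by overnight filter mating at 30°C with an E. coli donor and pRK600 helper. Electroporation may rearrange it and mimic a biofilm defect, although evidence is limited.
2. Score at least 50 exconjugants for wrinkling after 48 hours and image every type, since small samples miss variants.
3. Sequence whole plasmids from smooth clones, because resistance does not prove integrity.
4. Cure those clones without selection, mate again and rescore 50 to separate plasmid faults from chromosomal effects.
5. Complement persistent defects to establish which gene is responsible.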